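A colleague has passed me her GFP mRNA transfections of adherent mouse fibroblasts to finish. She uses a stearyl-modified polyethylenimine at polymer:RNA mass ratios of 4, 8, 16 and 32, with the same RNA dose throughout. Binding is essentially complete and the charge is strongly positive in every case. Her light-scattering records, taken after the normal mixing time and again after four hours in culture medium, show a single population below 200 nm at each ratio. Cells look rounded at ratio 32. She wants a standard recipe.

My instinct is to use the least polymer that does the job. That instinct fails with lipid-modified polycations when a low ratio binds the RNA but forms micron-sized aggregates, which probably settle and make it unexpectedly potent and toxic. Binding and charge would not exclude that. Her size records do, because even ratio 4 stays below 200 nm after mixing and after hours in medium. I can run an ordinary titration.

First, I will seed the fibroblasts at one density and agree with her on what counts as success, say at least 80% viability and enough GFP-positive cells for her imaging.

Second, I will make all four ratios with her buffer, concentrations and mixing time, so that her size measurements still describe what I put on the cells. The RNA per well stays fixed.

Third, I will treat replicate wells and include untreated cells, buffer alone and polymer alone at each matching dose. Excess free polymer is the likeliest reason for the rounding at ratio 32, and similar damage in the matching polymer-only wells would support that reading.

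Fourth, at 24 hours I will measure viability relative to untreated wells and count the fraction of live cells expressing GFP. I will also record cell numbers, since dead cells that detach are easily lost in washing.

Fifth, I will take the lowest ratio that meets both targets. If ratio 4 expresses too weakly, I will move to 8. If every effective ratio is too harsh, I will lower the total dose or shorten the exposure.

Finally, I will repeat the chosen condition on another day with fresh complexes and write down the amounts, buffer and timing. I have no reason to change the mixing pH, since there are no aggregates to disperse.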